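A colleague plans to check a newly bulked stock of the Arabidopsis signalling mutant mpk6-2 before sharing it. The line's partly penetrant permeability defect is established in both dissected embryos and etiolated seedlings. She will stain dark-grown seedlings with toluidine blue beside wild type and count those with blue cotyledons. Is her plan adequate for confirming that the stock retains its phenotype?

Most people would simply stain seedlings, and here that is right. It becomes risky when a mutant's embryos are untested, since a cutin-biosynthesis defect can show in seedlings while immature, fully expanded embryos stain about normally. For mpk6-2, both stages are already known to leak.

She should give stratified seeds six hours of light and four dark days, flood the plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, and rinse gently. Incomplete penetrance means that some individuals should stay pale. Approve the seedling check as planned.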